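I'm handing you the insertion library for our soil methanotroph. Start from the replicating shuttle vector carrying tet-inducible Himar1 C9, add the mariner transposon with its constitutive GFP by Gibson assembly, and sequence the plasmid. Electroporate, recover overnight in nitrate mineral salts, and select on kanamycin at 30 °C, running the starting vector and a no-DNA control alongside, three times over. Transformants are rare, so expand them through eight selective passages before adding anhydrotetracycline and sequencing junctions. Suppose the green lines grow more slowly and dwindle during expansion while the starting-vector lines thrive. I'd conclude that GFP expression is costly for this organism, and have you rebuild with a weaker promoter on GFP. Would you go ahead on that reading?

The green lines differ from the controls in more than GFP. They also carry mariner ends, which give the transposase something to cut. The starting vector encodes the same enzyme but lacks that substrate.

Several explanations can be set aside. Sequencing makes an assembly error unlikely, and the no-DNA control reveals spontaneous kanamycin resistance. Thriving starting-vector lines show that the backbone, medium and any uninduced transposase protein are tolerated. They do not show that the transposon stays in place.

Tet repression can be leaky, especially outside the hosts for which it was tuned, and C9 is a hyperactive transposase. Eight passages give it many generations to act before anhydrotetracycline is added. Each excision leaves a double-strand break in the plasmid, which may then be lost. If kanamycin resistance sits on the backbone, those cells become sensitive. If it travels with the transposon, cells can survive plasmid loss, but insertions and repeated hopping can still break the chromosome or disrupt needed genes. Either arrangement could produce slow, dwindling green lines even if GFP were harmless.

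GFP burden remains possible, but it predicts the same growth pattern. If early transposition is responsible, a weaker GFP promoter would leave the fault intact. The surviving library could also be dominated by a few early insertions, particularly with so few founding transformants.

The reading is therefore very likely too weak to justify rebuilding yet, although the true cause remains open. First, sequence junctions from uninduced early and late passages, since chromosomal junctions would show premature movement. Second, passage an otherwise identical GFP construct with a catalytically dead transposase. If it thrives at similar brightness, transposition is the likely cause and transposase control needs tightening. If it still dwindles, weakening the GFP promoter becomes reasonable.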